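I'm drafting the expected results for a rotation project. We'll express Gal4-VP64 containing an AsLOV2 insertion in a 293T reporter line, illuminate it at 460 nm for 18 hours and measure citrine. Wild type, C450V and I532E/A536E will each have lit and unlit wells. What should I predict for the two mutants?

Add Q513L, and compare every mutant with the unlit parent before calling any of them fixed. After an exposure that long, be prepared for both of your mutants to change citrine about 20-fold, whereas Q513L should stay flat. Other labs' results are mixed, so check that prediction with your own plasmids and lamp. Read absolute output as well as fold change, because an inactive protein is also unresponsive. Choose the dark mimic that gives the parent's dark output whether lit or unlit, and reject both if neither does.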